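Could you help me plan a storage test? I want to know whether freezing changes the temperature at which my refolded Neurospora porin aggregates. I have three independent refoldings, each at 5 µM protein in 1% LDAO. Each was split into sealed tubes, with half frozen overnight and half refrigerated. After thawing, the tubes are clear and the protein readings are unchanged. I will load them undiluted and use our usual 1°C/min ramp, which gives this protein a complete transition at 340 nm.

Compare each frozen sample directly with its refrigerated partner, using your usual scan. That pairing separates the effect of storage from variation between refoldings.

Concentration would complicate things if the samples matched only in detergent-to-protein ratio, because raising both components together can raise the midpoint. Your partners come from the same solution and enter the cuvette at the same absolute concentrations. You therefore need no extra concentration series.

1. Bring all tubes to the same starting temperature and mix gently. Avoid foam, because bubbles scatter light.
2. Take a circular dichroism spectrum of a portion of each sample and check for oligomers. This shows whether freezing has changed the material before heating begins.
3. Prepare a blank containing the same buffer and 1% LDAO.
4. Scan every sample at 1°C/min, following absorbance at 340 nm through the upper plateau. Keep the volume and cuvette type constant, and alternate which partner goes first.
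5. Subtract the blank and fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)]. Here A0 is the baseline, ΔA is the rise, Tm is the apparent midpoint and w sets the width. If a trace has no transition, report that without assigning a midpoint.
6. For each refolding, subtract the refrigerated midpoint from the frozen one. Report all three differences and their mean. With three pairs, the 95% confidence interval is the mean ± 4.30 × SD/√3, where SD is the standard deviation of the differences.
7. Compare that interval with the smallest shift that would matter for your work. If it is too wide to decide, add refoldings.

A consistent decrease means that frozen material aggregates more readily under your assay conditions. Describe it as a change in aggregation midpoint, since an irreversible scan does not measure equilibrium stability.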